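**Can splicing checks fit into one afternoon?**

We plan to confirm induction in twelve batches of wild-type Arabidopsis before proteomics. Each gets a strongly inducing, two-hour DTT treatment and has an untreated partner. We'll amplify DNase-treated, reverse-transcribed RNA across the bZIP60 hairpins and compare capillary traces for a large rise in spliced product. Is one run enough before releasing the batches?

**Best answer**

Most people would ask about DNA carryover, but your DNase step addresses that.

The subtler issue is that you identify a molecular form only after a reaction that can create it. Such side products mislead when they rival the real signal. With bZIP60, unspliced template yields a small spliced-size peak, probably through its hairpins, which is why claims about unstressed plants require subtraction of a genomic DNA background.

You, though, are looking for a large rise after strong induction, where that small contribution matters little. Run the twelve pairs together with your ordinary blanks, compare each treated trace with its partner, and release the batches that show the expected strong increase. One afternoon's run will do.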